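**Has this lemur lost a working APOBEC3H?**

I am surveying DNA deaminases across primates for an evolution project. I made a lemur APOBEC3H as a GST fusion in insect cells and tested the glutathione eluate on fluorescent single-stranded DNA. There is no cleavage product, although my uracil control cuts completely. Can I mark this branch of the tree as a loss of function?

You could end up recording a purification artefact as an evolutionary event. Human APOBEC3H haplotype I, prepared the same way, can work on glutathione beads yet lose all detectable activity on elution. That observation concerns one construct, so for your protein it is a possibility to test.

Capture a new batch and assay the resin immediately. Wash in cold PBS with 250 mM NaCl, with and then without 1% Triton X-100. Prepare a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT. Combine 18 µL with 2 µL of 1 µM substrate and keep it suspended for two hours at 37°C. Treat the supernatant with uracil DNA glycosylase, then alkali, and measure product/(product + remaining substrate) on a denaturing gel.

Include catalytic mutant beads, a tube without glycosylase, and your uracil control with beads. Alongside, test an equal amount of eluted protein from that batch. If only the beads work, the lemur enzyme is functional and elution is the likely culprit.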